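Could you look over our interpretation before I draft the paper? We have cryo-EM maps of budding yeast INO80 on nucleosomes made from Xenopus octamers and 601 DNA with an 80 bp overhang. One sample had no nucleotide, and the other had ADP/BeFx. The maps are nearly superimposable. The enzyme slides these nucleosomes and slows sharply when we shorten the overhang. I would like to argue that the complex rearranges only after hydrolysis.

Your maps support "no change" only on frog nucleosomes. Those histones slow yeast INO80 by tens of times and can conceal its response to nucleotide, even with normal overhang dependence. Rebuild on the same DNA using yeast H2A, H2B and H3 together; Xenopus H4 is an acceptable substitute. Compare sliding side by side at 10°C, then recollect both datasets on the new substrate. Look for ATPase lobe closure and extra DNA unwrapping, and retain good particles with weak Arp8 module density, which may be activated. Hold the hydrolysis claim until then.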